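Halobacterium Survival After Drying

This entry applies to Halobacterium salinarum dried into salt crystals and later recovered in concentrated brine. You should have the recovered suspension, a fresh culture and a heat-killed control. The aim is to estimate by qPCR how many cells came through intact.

1. Resuspend pellets in 2 M NaCl, 25 mM KCl and 15% sucrose. Full-strength brine weakens propidium monoazide (PMA), while sucrose protects survivors at lower salt.
2. Add 5 mM EDTA for 10 minutes to disaggregate the S-layer. Otherwise, dead-cell suppression reaches only about 6 cycles.
3. Give half 50 µM PMA. Keep both halves dark for 10 minutes, then illuminate on ice for 40 to activate it.
4. Lyse and amplify about 580 bp, because short targets allow only about 3 cycles.
5. Verify your strain by comparing halves. Killed controls should differ by at least 10 cycles, and live controls hardly at all.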